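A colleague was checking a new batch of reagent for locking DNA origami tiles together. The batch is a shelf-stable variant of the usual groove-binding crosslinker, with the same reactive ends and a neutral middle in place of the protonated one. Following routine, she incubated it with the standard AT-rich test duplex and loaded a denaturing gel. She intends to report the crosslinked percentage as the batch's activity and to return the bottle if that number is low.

That report could label a fully active batch as dead. The protonated middle may have secured binding at AT pairs while blocking binding near guanine. A variant lacking it can lose the standard site and gain GC sites, even to the point of favoring them. This behavior is not widely established, but her gel cannot tell it apart from degradation.

She should run the old and new reagents under identical conditions on single-site duplexes bearing one or two GC swaps at the center, the reacting positions or the flanks. Each reagent's exposure should leave its best duplex short of saturation. For every lane, she should divide the crosslinked band by the total of both bands, then order the duplexes for each reagent.

Heat depurination and piperidine cleavage, read on a sequencing gel, will show which bases reacted and expose one-strand adducts. An intact mass will test the expected addition, though not which isomer formed.

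Strong crosslinking elsewhere would show that the batch is active. It is interchangeable only if the order, reacting bases and rejected sites all match.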